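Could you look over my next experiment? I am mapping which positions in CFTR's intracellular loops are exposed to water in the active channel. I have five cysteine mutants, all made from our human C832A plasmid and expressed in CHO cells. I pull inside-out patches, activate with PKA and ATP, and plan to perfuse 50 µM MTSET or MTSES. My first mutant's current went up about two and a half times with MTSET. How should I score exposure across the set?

Patch plain C832A first, because it could explain that entire increase. MTSET boosts this background two- to threefold regardless of phosphorylation, and surviving washout does not establish labeling. Skip MTSES for mapping, since your dose inhibits the background strongly and irreversibly. Results vary between labs, so verify both effects yourself.

For each construct, divide leak-subtracted current after MTSET by current beforehand. Infer exposure only where that ratio differs significantly from identically treated C832A, and mark the rest undetermined. The ten- to twentyfold jumps at responsive regulatory-domain sites occur before PKA, so they are not your threshold.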